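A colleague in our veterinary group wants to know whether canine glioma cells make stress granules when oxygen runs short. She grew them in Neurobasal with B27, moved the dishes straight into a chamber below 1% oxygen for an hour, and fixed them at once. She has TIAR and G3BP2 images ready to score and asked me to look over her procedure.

I would repeat the exposure before trusting a low count. Neurobasal contains about 0.23 mM sodium pyruvate, which can stop hypoxia from inducing granules, so capable cells could look unresponsive. About an hour before gassing, she should rinse the cultures into serum-free, high-glucose DMEM with glutamine and no pyruvate. Alongside these, she should run her growth medium and the new medium with 1 mM pyruvate restored, each with a normoxic partner. The evidence is limited to human glioblastoma cells, and that add-back will show whether it applies to dog cells.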